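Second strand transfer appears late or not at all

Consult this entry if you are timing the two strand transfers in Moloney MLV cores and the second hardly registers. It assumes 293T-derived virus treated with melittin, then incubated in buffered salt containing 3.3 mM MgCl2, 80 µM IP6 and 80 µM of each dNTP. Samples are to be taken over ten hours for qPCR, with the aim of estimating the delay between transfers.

Reporting a slow second transfer would blame the virus for a shortcoming of the mix. Under these conditions, efficient synthesis requires millimolar ribonucleotides, despite their not being DNA precursors. Without them, DNA of about 1.5 kb is barely made, so a late signal may cross the detection limit slowly just because yield is poor.

To correct this, adjust an ATP stock to the reaction pH and include it at 6.7 mM from time zero. CTP at 6.7 mM works equally well. Do not swap in GTP or UTP, which stabilize cores but do not restore synthesis at that concentration.

It is tempting to assume that cores are breaking during the long incubation and to add IP6. Even a roughly tenfold increase recovers far less DNA than the complete reaction makes. Once ribonucleotides are present, IP6 above 160 µM is strongly inhibitory, so stay within 40–80 µM.

Repeat the time course with ATP, subtract a control lacking dNTPs for each amplicon, and estimate the delay from those curves only.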